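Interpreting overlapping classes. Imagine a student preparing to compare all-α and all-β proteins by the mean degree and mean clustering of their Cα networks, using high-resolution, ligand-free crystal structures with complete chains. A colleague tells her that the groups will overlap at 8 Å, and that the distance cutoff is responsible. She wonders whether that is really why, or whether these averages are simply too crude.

The colleague's explanation is established. With the proteins and measures unchanged, moving the cutoff from 7.0–8.5 Å to about 5.5 Å separates the classes, so the averages are adequate. The interval is small, however, and clear separation is gone by 5.0 Å.

She should try 5.0 to 6.0 Å in 0.25 Å steps, plus 7.0 and 8.5 Å, scoring a logistic regression on both averages against held-out families. She should use the best cutoff if nearby values also perform well, and otherwise test the more tolerant network of chemically interacting residues.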